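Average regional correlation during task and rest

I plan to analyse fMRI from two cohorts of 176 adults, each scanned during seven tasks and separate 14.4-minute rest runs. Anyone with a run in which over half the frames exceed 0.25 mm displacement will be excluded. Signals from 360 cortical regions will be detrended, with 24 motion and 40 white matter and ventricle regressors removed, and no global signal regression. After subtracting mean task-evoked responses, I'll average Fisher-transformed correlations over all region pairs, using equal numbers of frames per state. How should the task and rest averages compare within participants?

Once you subtract the mean evoked responses, you are comparing how much the remaining fluctuations are shared across cortex. At rest, large, slow fluctuations span many regions. Task engagement tends to damp these, so although some task-relevant pairs become more correlated, the average over all pairs tends to fall.

Head motion could imitate this, since people often move more at rest and your exclusion rule is lenient. To explain the whole difference, though, the extra motion would have to leave a substantial cortex-wide signal after 64 nuisance regressors. The white matter and ventricle terms capture much of that shared artifact, and comparing within participants removes stable differences between people. I would expect residual motion to alter the size of the gap somewhat, without creating or reversing it. Regressing each person's correlation difference on their displacement difference will show whether the gap persists at equal motion.

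Without global signal regression, changes in arousal and breathing also remain partly in the data. These tend to be larger at rest, so they may widen the gap and limit how much of it you can call purely neural. They don't threaten its direction, and keeping the global signal avoids forcing both averages towards zero.

Incomplete removal of evoked responses would push the other way, by leaving shared activation in the task data. A poorly fitting canonical response can leave an appreciable amount, but subtracting the empirical mean time course, as a finite impulse response model does, leaves mainly trial-to-trial variation. That is unlikely to outweigh a reduction spread across most of the cortex.

You should expect the average Fisher-transformed correlation to be positive in both states and lower during task than rest. The reduction should be modest, present in most participants and reproducible in both cohorts, with its size varying among the seven tasks.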